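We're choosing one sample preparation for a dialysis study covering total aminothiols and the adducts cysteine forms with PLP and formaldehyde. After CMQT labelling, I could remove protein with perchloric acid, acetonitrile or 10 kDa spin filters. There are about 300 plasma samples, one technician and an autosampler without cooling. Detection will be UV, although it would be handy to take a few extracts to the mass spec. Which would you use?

I'd use perchloric acid, because labelling the PLP adduct, HPPTCA, depends on it. Acid probably opens the adduct's ring, letting leftover CMQT slowly trap the sulfur. That derivative and the labelled thiols then keep for about two days at room temperature, which suits your autosampler. Since you reduce and label first, protein-bound thiols will already have been released.

Mix 50 µL plasma with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M TCEP. After 15 minutes add 10 µL of 0.1 M CMQT, and five minutes later 10 µL of 3 M perchloric acid. Hold everything, including calibrators, for five hours at room temperature, then spin at 12,000 g for ten minutes at 4 °C and run overnight. Batches of about 20 samples plus calibrators and QCs would take roughly 15 run days. Keep each patient's pre- and post-dialysis samples together, and use amber vials to protect the PLP adduct.

Before committing, check recovery at low and high concentrations in pooled dialysis plasma, since anything still bound to protein stays behind. Reinject an extract hourly and again the next day to confirm the plateau under your conditions. Also run each adduct alone through the preparation to see whether it releases cysteine. The formaldehyde adduct, thioproline, has little UV absorbance of its own and may not label the same way, so give it its own time course and confirm that you get a usable peak at plasma concentrations. It may need the mass spec throughout.

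Spin filters or acetonitrile would suit total thiols, but without acid you would probably see little or no HPPTCA. They are fallbacks for a separate MS preparation. Rinse filters to remove glycerol, then spin 100 to 200 µL at about 14,000 g for 15 to 20 minutes. Three volumes of acetonitrile is cheaper and removes protein well, but costs UV sensitivity and distorts early peaks unless you dilute or evaporate it.

For the MS runs, use a formic acid mobile phase and divert the early salts to waste. Perchlorate should stay out of the mass spec, so desalt acid extracts after the hold and check recovery. Keep a spare plasma aliquot at minus 80 °C so you can prepare those extracts fresh.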